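On agar containing sucrose and magnesium, bacteria engineered to need a cell-wall ingredient can yield more escape mutants than on ordinary agar. To be counted, a mutant must both overcome its dependence and build a colony, and on ordinary plates the fragile ones probably burst first.

Immunologists lose useful T cell receptors when they screen only for multiplication in response to tumour cells. Some T cells kill the tumour without measurably dividing, possibly because it supplies too little of the further stimulation that division needs.

Both tests demand something beyond the property sought, and so undercount it.

**Exercise**

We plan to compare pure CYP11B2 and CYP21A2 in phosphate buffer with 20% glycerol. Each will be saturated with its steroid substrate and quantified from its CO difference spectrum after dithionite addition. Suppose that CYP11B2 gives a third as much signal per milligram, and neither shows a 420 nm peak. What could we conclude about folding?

**Solution**

We want to count folded enzyme, but the signal also requires reduction, just as the other tests require colony growth or division. Dithionite only partly reduces CYP11B1, even with saturating substrate, and CYP11B2 also reduces incompletely. Unreduced enzyme binds no CO, so we could wrongly declare sound protein misfolded.

Instead, saturate about 1 µM ferric enzyme with 11-deoxycorticosterone, starting at 400 µM, and confirm a complete shift to about 392 nm. Calculate concentration with ε393 = 96 mM⁻¹ cm⁻¹, remembering that inactive heme can contribute.

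In another aliquot, replace substrate with 5 mM Cymal-5 before adding dithionite and CO. This detergent permits full conversion of CYP11B1 but needs testing on CYP11B2. Accept the CO value only if absolute spectra show a 448 nm peak with no remnant near 392 nm or bump at 420 nm.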